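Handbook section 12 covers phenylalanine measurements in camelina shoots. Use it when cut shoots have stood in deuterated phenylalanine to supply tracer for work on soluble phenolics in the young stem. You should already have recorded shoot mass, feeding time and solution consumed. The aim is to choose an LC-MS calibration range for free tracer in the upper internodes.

1. Measure labeled and unlabeled phenylalanine in rinsed, consecutive 2 cm segments, because uniform native pools can conceal a steep tracer gradient.
2. Provisionally center upper standards at the basal labeled concentration divided by twenty. In Arabidopsis, free label drops roughly 20–30-fold beyond the first segment, probably through capture by lignifying tissue.
3. Treat absorbed tracer only as an upper bound. Subtracting assumed consumption can overpredict upper pools a hundredfold, partly because feeding apparently stimulates lignification.
4. Adjust the range against your upper extracts, since the Arabidopsis ratio may not transfer to camelina.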